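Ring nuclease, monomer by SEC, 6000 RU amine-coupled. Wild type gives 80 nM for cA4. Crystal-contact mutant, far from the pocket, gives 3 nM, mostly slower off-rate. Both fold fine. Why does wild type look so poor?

My best bet is that the crystal contact is a real interface, and wild type assembles around cA4 on your crowded chip and cleaves it. The products leave quickly, and the fit mistakes this for dissociation. 6000 RU is roughly 60 mg/mL in the dextran, or millimolar protein, so a monomer by SEC at micromolar concentrations doesn't exclude this. The mutant would assemble poorly and hold cA4 longer, making 3 nM closer to the intrinsic affinity.

Cleavage on the chip is an inference, so I would work through these checks in order:

1. Run both proteins with non-cleavable, fully 2′-fluoro cA4, after confirming its stability by HPLC. The gap should largely close. Compare single-turnover cleavage of cA4 by LC-MS or TLC too, since the mutant may still assemble transiently and cut. A catalytically inactive background is another useful control.

2. Test crowding with both ligands at about six densities, from 6000 down to 200 RU. Turnover is indicated if wild type's cA4 KD falls with density while the analogue's stays constant. Take the low-density plateau as the intrinsic KD. Without a plateau, report an upper bound and use the analogue as a surrogate, remembering that fluorination may alter binding. At 1.3 kDa, cA4 still gives up to 20 RU on 300 RU of a 20 kDa protein.

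3. Rebinding may exaggerate the mutant's slow dissociation, particularly if more of it survives coupling. Compare each Rmax with its theoretical value, and run at 30 and 100 µL/min. Flow-dependent rates call for less protein on the surface.

4. Coupling may affect the proteins differently, especially if the mutation adds or removes a lysine, and preconcentration can lock in contacts that hinder binding. Capture dilute, singly biotinylated protein instead. Placing the biotin on the stacking face opposite the pocket should also obstruct assembly.

The analogue and density series should distinguish the main explanations. If they don't, measure binding in solution using inactive versions, by competition fluorescence or displacement ITC. A gap that survives there suggests a real conformational effect, such as the mutation favouring closure over cA4. Until then, I wouldn't report the mutant as binding 27 times more tightly.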